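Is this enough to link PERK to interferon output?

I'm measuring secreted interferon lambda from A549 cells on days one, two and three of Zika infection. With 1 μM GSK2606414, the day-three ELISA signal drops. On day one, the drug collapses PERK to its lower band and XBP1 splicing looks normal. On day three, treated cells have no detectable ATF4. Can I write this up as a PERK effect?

Not yet, because selectivity on day one doesn't carry forward. In this model, GSK2606414 can also partly reduce IRE1α phosphorylation on days two and three without changing it on day one. Your blank ATF4 lane settles nothing either. ATF4 is normally gone by day two even without drug, and XBP1 splicing also dwindles, although both sensors remain phosphorylated.

Make lysates to match every ELISA sample, covering mock and infected cells with drug or vehicle. Add a tunicamycin pair with and without inhibitor. Probe them all for PERK, phosphorylated IRE1α, total IRE1α and a loading control.

Divide the phosphorylated IRE1α signal by the total to get R, watching for changes in the total itself. Each day's percent inhibition is 100 × (1 − R_drug / R_vehicle). Use three or more independent infections and a paired test on the log ratios.

If IRE1α drops, try a dilution series, though titration has so far failed to separate the two effects. Without a selective concentration, state that both sensors changed and test interferon using PERK depletion or an unrelated inhibitor. The pattern comes from limited work with one strain, so verify it with yours.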